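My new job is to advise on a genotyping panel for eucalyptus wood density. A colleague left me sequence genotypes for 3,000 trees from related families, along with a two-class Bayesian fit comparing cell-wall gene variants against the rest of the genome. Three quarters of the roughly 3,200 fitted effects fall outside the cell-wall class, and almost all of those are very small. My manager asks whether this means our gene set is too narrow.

What would I see if the set were already complete? Relatives share long haplotypes, giving each weak cell-wall effect many outside stand-ins. The resulting spillover varies too much for me to borrow a correction, and real outside signal could be mixed in.

I need artificial phenotypes built on these same trees, with our heritability and classes. I'll confine causal variants to cell-wall genes, then shift successively more outside, and refit several replicates per scenario. My manager gets every scenario matching our count table. If the confined one matches, these counts leave the question open.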